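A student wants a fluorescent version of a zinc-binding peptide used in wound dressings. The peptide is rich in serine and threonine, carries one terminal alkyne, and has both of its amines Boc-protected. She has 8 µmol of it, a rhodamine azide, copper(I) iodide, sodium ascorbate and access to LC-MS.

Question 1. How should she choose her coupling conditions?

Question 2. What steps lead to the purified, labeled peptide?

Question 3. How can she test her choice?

Answer 1. The usual choice is catalytic copper and ascorbate alone, but this can give no product even with the amines protected. Boc leaves the hydroxyl and amide groups exposed, and together they may trap copper. At 10 mol% catalyst, there are ten peptide molecules for every copper ion. Known binding of zinc, or any transition metal, is her cue to include a copper ligand such as 2,2′-bipyridine in the first attempt.

Answer 2. She should work as follows.

1. Dissolve the 8 µmol of peptide and 16 µmol of azide in 1 mL of DMF under argon.
2. Premix 1.6 µmol each of copper(I) iodide and bipyridine, and add them with 3.2 µmol of sodium ascorbate. These loadings are a starting guess.
3. Run LC-MS after two hours at room temperature, and warm to 60°C if conversion is slow.
4. Confirm the product before purifying. Its neutral mass, M, is the alkyne mass plus the azide mass. Look for ions near M + 1 and (M + 2)/2, loss of alkyne, and dye absorbance in the new peptide peak.
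5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
6. Remove Boc with concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

Answer 3. She should compare small reactions with and without bipyridine, because the evidence is thin and results differ between labs. Trapping is an inference, and the ligand could also help by stabilizing copper(I) or speeding catalysis. If coupling stalls, she should react the azide with a simple alkyne, with and without her peptide. Inhibition by the peptide suggests trapping, which calls for trying more copper-ligand complex, THPTA or TBTA. Failure in both vials suggests bad reagents or oxygen.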